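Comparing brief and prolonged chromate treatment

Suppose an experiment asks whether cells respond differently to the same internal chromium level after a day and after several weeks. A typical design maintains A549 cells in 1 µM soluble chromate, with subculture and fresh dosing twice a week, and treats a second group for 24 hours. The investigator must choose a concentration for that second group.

A quick comparison at 1 µM would credit duration with effects that could come from unequal loading. The passaged cells settle at about one third of the 24-hour chromium level. Whatever produces that gap, matching starts with measuring both groups. Sample a two-week pilot weekly, alongside one-day and untreated cultures. If the prolonged level is lower, try an acute dose of 1 µM × prolonged level / one-day level. Since this estimate can miss, measure chromium at doses on either side too, and adopt the interpolated dose that matches the prolonged cultures.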